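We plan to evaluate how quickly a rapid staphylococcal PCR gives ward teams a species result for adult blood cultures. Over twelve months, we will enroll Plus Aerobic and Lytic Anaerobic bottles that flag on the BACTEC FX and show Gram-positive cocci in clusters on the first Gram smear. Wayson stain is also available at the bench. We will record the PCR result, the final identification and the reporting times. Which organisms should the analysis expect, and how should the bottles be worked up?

The analysis will expect staphylococci, and the bottles will receive the standard workup.

That expectation would be misleading for flagged adult BACTEC bottles in which both Gram and Wayson smears show nothing. When those bottles grow, about half of the isolates are yeasts, nearly all Candida albicans, because the stains miss that species far more often than they miss staphylococci. Our entry criterion, however, is clustered cocci visible on the first smear. The organism has been seen, so its appearance is direct evidence, and the mix of organisms that escape staining does not govern this group.

The work will proceed in six steps.

1. Record the time of the flag, and telephone the Gram result to the ward under the usual critical result procedure.
2. Run the PCR according to the manufacturer's instructions, and record when its result is released.
3. Subculture to the routine media, identify each colony type and perform the usual susceptibility tests. The final culture identification will serve as the reference, and it will also cover the occasional Micrococcus, Aerococcus or mixed culture.
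4. Keep the first eligible bottle from each patient episode for the main analysis, so that patients with persistent bacteremia do not dominate it.
5. Tabulate PCR results against culture for Staphylococcus aureus, coagulase-negative staphylococci and other organisms. Calculate sensitivity for S. aureus as the number of culture-confirmed cases detected by PCR divided by all culture-confirmed cases, and give a confidence interval.
6. For each episode, subtract the time of the PCR report from the time of the culture identification. Report the median and interquartile range of the hours saved.

A second stain would add no useful information to a clear first smear. We will send every eligible bottle straight to staphylococcal PCR and routine subculture.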